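Can a drug hide what it was meant to reveal? Bafilomycin blocks lysosomal digestion, so proteins delivered to lysosomes should accumulate there. But prolonged treatment can strand a protein upstream in the Golgi, probably by stalling its exit, so delivery is underestimated. Blocking one process to expose another fails when both are impaired.

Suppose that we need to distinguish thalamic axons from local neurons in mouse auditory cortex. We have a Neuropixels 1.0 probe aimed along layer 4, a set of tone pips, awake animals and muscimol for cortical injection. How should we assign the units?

| Role | Cell biology | Recording |
|---|---|---|
| Meant to stop | Digestion | Cortical firing |
| Assumed to continue | Delivery | Thalamic firing |
| Possible link, unproven | Golgi exit | Feedback or axonal receptors |
| Underestimated | Lysosomal traffic | Number of axons |

The protein can be traced without the drug. Here, drug-free waveforms help, and muscimol remains useful if read correctly. In visual cortex it can lower axonal firing by about 80%, but reports conflict, so test this in auditory cortex.

- Average waveforms across channels, looking for a second peak exceeding 1 ms and 10 channels.
- After muscimol, look for residual spikes among nearly silent neighbours, without requiring an unchanged rate.
- Confirm units showing both signs with tetrodotoxin in the auditory thalamus, which should silence them.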